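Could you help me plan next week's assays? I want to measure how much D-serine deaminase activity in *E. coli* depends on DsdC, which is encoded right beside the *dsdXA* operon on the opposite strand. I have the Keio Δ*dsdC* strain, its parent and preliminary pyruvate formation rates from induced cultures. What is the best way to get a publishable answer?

Ordinarily you would compare mutant and parent, but a library deletion that clips the neighboring operon can mimic complete dependence. Check yours first.

Locate the construction primers' homology arms in the parent genome, since everything between them was replaced. Compare that interval with the current annotation of *dsdXA*, including its promoter and regulator binding sites. If these are intact, proceed. Otherwise, this strain cannot measure regulation, even with its cassette excised. Make a smaller deletion within *dsdC*, preserve the intergenic DNA, sequence both junctions, and assay that strain instead.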